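A hasty reader takes a high dengue prevalence, estimated without confirmed diagnoses, to mean more disease. Yet several such methods assume that blood measurements within cases and non-cases never vary between hospitals, and probably convert other local differences into prevalence.

Likewise, different expansion dates from DNA need not mean different population histories. A model limited to one expansion follows whichever of two peaks dominates each site's genetic differences. Both estimates inherit the faults of an untested premise.

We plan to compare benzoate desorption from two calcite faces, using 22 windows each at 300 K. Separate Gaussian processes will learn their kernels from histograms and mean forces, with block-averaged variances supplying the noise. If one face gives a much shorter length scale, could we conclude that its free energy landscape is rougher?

This comparison also rests on a premise that neither fit can question. Where it fails unequally, fitted values differ without any matching difference in nature.

- Unchanging blood measurements, or a single expansion, correspond to noise from sampling alone.
- Hospital differences, or the second peak, correspond to kernel mismatch.
- Prevalence, or the date, corresponds to the length scale.

In peptide–membrane fits, too little noise shortens the length scale. We should suspect the same here, since a face that is merely better sampled could look rougher.

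Dengue prevalence can be measured independently, but better block averages cannot measure mismatch. For each face, infer one histogram noise variance and one force noise variance along with the kernel, allowing both to exceed sampling estimates. Sample all four parameters and compare the length-scale distributions. Claim greater roughness only if the difference persists and well-sampled weighted histogram profiles support it.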